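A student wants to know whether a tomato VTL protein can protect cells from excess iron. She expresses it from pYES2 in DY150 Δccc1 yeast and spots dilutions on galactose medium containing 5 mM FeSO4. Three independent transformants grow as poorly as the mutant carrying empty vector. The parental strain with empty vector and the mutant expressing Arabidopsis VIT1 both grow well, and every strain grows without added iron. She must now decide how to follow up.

Most workers would next lower the iron concentration and check that the protein is being made, and here that is the right course. A change of host takes priority when a negative comes from BY4741, because that background can hide VTL rescue that is visible in DY150, although the evidence for this is limited. This student's mutant is already in DY150, so she can proceed with ordinary troubleshooting.

1. Prepare synthetic galactose plates lacking uracil with a range of added FeSO4, for example 0, 1, 2, 3, 4 and 5 mM. A weak transporter may protect cells only under a milder load.
2. Grow the candidate transformants alongside the same three controls. Add the mutant expressing a VTL known to rescue, if one is available, since success with VIT1 does not guarantee that weaker activity can be seen.
3. Adjust the cultures to equal density, spot fivefold serial dilutions on every plate, and incubate the plates together at 30 °C.
4. Confirm that everything grows without added iron. Score only those concentrations at which the empty-vector mutant is suppressed and the positive controls grow.
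5. Compare the candidate with the empty-vector mutant on the same plate. Reproducibly better growth counts as rescue even when it falls short of wild type.
6. Check protein accumulation by immunoblotting induced cells, and examine localisation with a fluorescent fusion. A protein that is absent or stuck in the wrong compartment has not had a fair test.

If rescue appears, it supports removal of iron from the cytosol. It does not distinguish storage in the vacuole from export out of the cell, nor does it establish metal specificity or location in tomato. If none appears, she should report that the protein did not complement DY150 Δccc1 under the conditions tested. Transport in the plant remains possible.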